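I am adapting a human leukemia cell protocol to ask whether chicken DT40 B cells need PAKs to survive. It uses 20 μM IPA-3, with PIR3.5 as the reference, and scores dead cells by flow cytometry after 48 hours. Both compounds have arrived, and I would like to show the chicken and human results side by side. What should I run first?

Start by testing the reference. PIR3.5 sometimes kills far more cells than IPA-3, and tolerance doesn't transfer between lines. At a fixed density, compare 5, 10 and 20 μM of each with solvent for 48 hours. Substantial PIR3.5 killing rules out subtraction while leaving IPA-3's mechanism open, so turn to PAK depletion and an unrelated inhibitor.

Matching doses needn't give matching exposure either. One hour in, measure unstained cells from both species by flow (405 nm excitation, 450 nm emission). Divide the mean fluorescence gained over untreated cells by diameter cubed.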